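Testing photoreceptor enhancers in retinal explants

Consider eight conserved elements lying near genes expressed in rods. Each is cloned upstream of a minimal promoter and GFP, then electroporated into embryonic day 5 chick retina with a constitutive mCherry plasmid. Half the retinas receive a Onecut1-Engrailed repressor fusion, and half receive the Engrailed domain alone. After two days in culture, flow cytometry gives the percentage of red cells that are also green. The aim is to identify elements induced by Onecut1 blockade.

Run an enhancer from an unrelated retinal cell type under both effectors, and require each candidate's fold change to clearly exceed that enhancer's. A bipolar-cell enhancer in the same backbone is a reasonable reference, provided it gives countable signal and Onecut1 specifically controls neither it nor its cell type. Several references are better than one.

The fusion can elevate unrelated reporters about 2- to 4-fold relative to Engrailed alone, so significance against that control is insufficient. An enhancerless reporter often gives too few positive cells to reveal the elevation. Because the range has limited support and some enhancers do not rise, it should never serve as a fixed cutoff.

For each reporter, calculate F = mean percentage with fusion / mean percentage with Engrailed alone. Then calculate S = F(candidate) / F(reference). Specific upregulation requires a significant increase and S clearly above 1 in two independent experiments, each with about four biological replicates.

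As checks, a rhodopsin promoter should rise and a Onecut1-dependent Thrb enhancer should fall. Examine raw percentages for extreme baselines, which distort ratios. Even a large S does not demonstrate direct regulation.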